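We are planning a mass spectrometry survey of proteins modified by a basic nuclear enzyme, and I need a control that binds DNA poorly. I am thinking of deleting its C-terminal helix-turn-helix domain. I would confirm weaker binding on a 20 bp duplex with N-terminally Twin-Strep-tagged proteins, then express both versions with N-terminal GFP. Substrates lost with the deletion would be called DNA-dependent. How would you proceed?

First establish that your control really binds poorly. In one such enzyme, that purification tag weakens the deletion but not full-length protein. Untagged, the deletion binds short DNA well and is only a fewfold weaker on longer DNA. In cells overexpressing a deregulated form, the deletion abolishes a histone-associated modification signal with N-terminal GFP, yet leaves it intact with C-terminal GFP. Your two checks could therefore agree and both depend on the tags.

1. Purify both versions identically, without tags or contaminating nucleic acid.
2. Measure anisotropy with 1 nM labelled 20, 40 and 60 bp duplexes, and calculate the deletion-to-full-length Kd ratio for each.
3. Compare cellular modification with GFP at each end in turn. If the orientations disagree, neither can be assumed native.
4. Measure catalysis too, since a slower enzyme could lose substrates while still binding DNA.

Adopt the deletion only if it is substantially weaker untagged at the lengths you care about, retains basal catalysis and behaves consistently in both orientations. Otherwise, choose another control before booking the survey.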